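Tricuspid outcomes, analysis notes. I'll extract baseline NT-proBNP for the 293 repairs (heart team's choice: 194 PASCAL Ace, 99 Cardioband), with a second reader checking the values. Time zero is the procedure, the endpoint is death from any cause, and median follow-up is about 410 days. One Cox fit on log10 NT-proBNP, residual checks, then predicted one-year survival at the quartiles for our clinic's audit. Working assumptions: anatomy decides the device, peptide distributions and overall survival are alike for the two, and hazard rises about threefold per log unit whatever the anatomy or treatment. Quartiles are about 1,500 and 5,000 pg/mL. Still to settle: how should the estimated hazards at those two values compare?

I am borrowing a marker established largely in left-sided heart failure, where it tracks ventricular wall stress. Its prognostic use relies on levels varying widely and rising with illness severity. Do tricuspid patients share those properties? Their levels also reflect right heart load, atrial fibrillation, age and renal function, which could change the slope. But the quartiles show a good spread, and my assumed slope already refers to this population. Those other contributors would complicate a causal interpretation, but an audit prediction can legitimately include the risk they carry.

The Cox model, in turn, suits a cohort with a clear starting point and a common relationship between predictor and hazard. I have a baseline measurement, a defined procedure date and all-cause death, so there is no immortal time or competing event. Could pooling two devices chosen by anatomy spoil the common relationship? It would if one group had both substantially higher peptide levels and a different underlying mortality, or a different slope. My working assumptions exclude both, so pooling should distort little.

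Early procedural deaths might depend less on NT-proBNP than later deaths do, making the hazard ratio vary with time. They would have to make up a large share of the events to matter much, which is unlikely for these catheter repairs, and my residual checks address it. Median follow-up of 410 days also supports a one-year prediction.

The quartiles differ by log10(5,000/1,500), or 0.523 log units, so the hazard ratio is 3 raised to 0.523, about 1.78. I should therefore expect the estimated hazard at 5,000 pg/mL to be about 1.8 times that at 1,500 pg/mL, for either device. One-year survival at the upper quartile will equal survival at the lower quartile raised to the power 1.78. For illustration, 90% would correspond to about 83%, with the actual values coming from the fitted baseline survival.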